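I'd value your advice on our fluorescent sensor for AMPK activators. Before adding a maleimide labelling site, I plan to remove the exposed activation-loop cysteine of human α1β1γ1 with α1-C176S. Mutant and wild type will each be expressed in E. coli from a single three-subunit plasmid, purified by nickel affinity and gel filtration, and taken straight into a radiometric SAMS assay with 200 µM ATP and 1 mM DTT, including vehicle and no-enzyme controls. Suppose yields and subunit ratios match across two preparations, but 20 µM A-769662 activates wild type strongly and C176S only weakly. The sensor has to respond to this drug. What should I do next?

The tempting interpretation is that the drug needs Cys176, but A-769662 binds between the kinase's small lobe and the β1 carbohydrate-binding module, away from the activation loop. An indirect effect is possible, though a lost contact is unlikely. Poor assembly is also hard to argue given matching yields, subunit ratios and gel filtration. Differential oxidation seems a weak explanation with 1 mM DTT present, especially as the mutant has lost the vulnerable thiol.

What your preparation leaves uncontrolled is phosphorylation. E. coli supplies no upstream AMPK kinase, and you go straight from purification to assay, so the activation-loop threonine, conventionally Thr172, should be essentially unphosphorylated. In that state, strong activation by A-769662 depends heavily on phosphorylated β1 Ser108, which helps form the drug pocket. Ser108 is an autophosphorylation site, so its occupancy reflects the enzyme's own feeble activity during expression.

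A substitution two residues from the regulatory threonine could reduce that activity, leaving Ser108 underphosphorylated and the drug response weak even though the pocket is capable of working normally. Both preparations would reproduce the defect, and neither your gels nor your vehicle controls would distinguish it from a true loss of drug responsiveness.

I would keep C176S for now and repeat the comparison after equalising phosphorylation. Treat both existing proteins with CaMKK2 and MgATP, allowing the activated AMPK time to phosphorylate Ser108, then remove the upstream kinase and run an A-769662 dose response beside untreated portions. Measure phosphorylation at both sites before and after treatment, preferably by mass spectrometry, since the mutation could disturb the phospho-Thr172 antibody epitope. Compare treated mutant with treated wild type, because fold activation will shrink as basal activity rises.

I think recovery is more likely than not, though far from assured. If it happens, build that treatment into sensor production and add your labelling site. Only a response that stays weak at matched phosphorylation would justify choosing another replacement for the cysteine.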